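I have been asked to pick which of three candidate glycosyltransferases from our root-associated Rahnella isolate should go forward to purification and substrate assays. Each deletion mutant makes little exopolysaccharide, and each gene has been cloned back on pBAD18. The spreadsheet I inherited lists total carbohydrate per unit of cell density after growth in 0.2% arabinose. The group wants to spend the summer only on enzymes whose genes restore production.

I cannot drop a candidate using this spreadsheet. Promoter leakage may supply enough transferase, while full induction can push production down to mutant levels, so I could discard a correct gene. That rests on thin evidence, so I will check each construct.

I will grow mutant and wild type, each with gene or empty vector, without glucose, at zero and 0.2% arabinose. Any gene that reproducibly rescues uninduced stays on the shortlist. If inducing it puts the wild type below its vector control in yield or growth, its failure at that dose cannot count against it.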